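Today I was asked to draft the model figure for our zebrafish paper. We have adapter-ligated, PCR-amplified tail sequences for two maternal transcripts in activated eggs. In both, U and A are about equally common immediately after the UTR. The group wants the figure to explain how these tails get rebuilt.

My first impulse is to rerun the pipeline with stricter filters, but that cannot rule out something introduced during library preparation. This kind of amplicon may inflate first-position U severalfold. I need activated-egg RNA sequenced without adapter-anchored, gene-specific PCR, so I'll request ribodepleted RNA-seq. With a few dozen junction reads per transcript, I can compare U counts over total tails, position by position, between methods. If the peak recurs, I'll check single reads for U preceding A. Otherwise the paper gets an amplicon observation, flagged as potentially artifactual, and no model.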